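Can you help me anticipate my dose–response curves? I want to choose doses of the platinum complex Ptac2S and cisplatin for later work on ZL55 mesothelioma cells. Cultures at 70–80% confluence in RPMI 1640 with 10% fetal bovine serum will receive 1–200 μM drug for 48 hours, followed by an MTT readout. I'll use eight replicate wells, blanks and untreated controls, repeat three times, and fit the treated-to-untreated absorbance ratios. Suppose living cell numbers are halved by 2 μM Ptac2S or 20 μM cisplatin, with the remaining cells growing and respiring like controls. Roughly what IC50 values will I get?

Let's start with what absorbance measures: living cell number multiplied by MTT reduction per cell. We might worry that Ptac2S inhibits the reducing enzymes, making survivors look dead. But we have assumed that they grow and respire like controls, so there is little room for a large metabolic shift. Direct reduction of MTT by these platinum complexes is also unlikely to matter, and drug-containing blanks would reveal it.

Next, does anything saturate? Starting at 70–80% confluence, our controls will probably fill the well within 48 hours, reaching roughly 30,000–60,000 cells in a 96-well plate. Crowding can affect drug sensitivity, but our assumed halving already describes the living cell numbers, so we need only ask whether the readout stays proportional. A typical 100 μL of 0.5 mg/mL MTT supplies about 120 nmol, whereas an absorbance near 1 needs roughly 20–30 nmol of formazan. We therefore have several times more dye than we need. Even if controls read 10% low, the apparent midpoint would move only about 20% on a curve with a Hill slope of one, which is small beside a tenfold potency difference.

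Finally, does our range cover both curves? With that same slope, cisplatin gives about 95% of control at 1 μM and 9% at 200 μM. Ptac2S is already down to about 67% at 1 μM, then 17% at 10 μM and 1% at 200 μM. We bracket its midpoint but miss its upper shoulder, which mainly costs precision.

So we should get IC50 values of roughly 2 μM for Ptac2S and 20 μM for cisplatin, with the Ptac2S curve about tenfold to the left. We can anchor the top of the fit to untreated controls and add 0.1, 0.3 and 0.5 μM Ptac2S to define the gentler doses for later work.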